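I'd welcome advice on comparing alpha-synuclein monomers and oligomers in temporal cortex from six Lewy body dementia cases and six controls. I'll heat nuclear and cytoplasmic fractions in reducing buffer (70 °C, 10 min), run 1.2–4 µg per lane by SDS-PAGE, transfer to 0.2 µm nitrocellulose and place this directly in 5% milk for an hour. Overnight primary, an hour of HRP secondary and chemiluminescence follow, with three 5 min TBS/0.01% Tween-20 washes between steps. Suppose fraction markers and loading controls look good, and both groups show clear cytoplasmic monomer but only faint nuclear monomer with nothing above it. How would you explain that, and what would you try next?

The tempting reading is that nuclei contain little monomer and no oligomers, but your membrane goes straight from transfer into milk. Alpha-synuclein binds blotting membranes unusually poorly, and much of it can detach during blocking, overnight incubation and washing. The 0.2 µm pores help capture it during transfer, but neither they nor the low Tween concentration prevent that later loss.

Would this be enough to matter? With only 1.2–4 µg per lane, it probably would. Abundant cytoplasmic monomer can lose most of its signal and remain clear, whereas a small nuclear pool becomes faint and rarer species can fall below detection. Your markers and loading controls are retained much better, so they would look fine regardless. Although both groups share the loss, a disease difference could be hidden if both fall below the detection limit.

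I would run the same samples on duplicate blots, fixing one in 0.4% paraformaldehyde in PBS for 30 minutes immediately after transfer, then rinsing and blocking. Include a recombinant alpha-synuclein dilution series and image both together, with short exposures for monomer and longer ones for higher bands. Expect stronger monomer after fixation. Higher bands may also emerge, although only oligomers that survive heating in SDS and reductant can appear.

The faint nuclear signal most likely reflects a small pool further weakened by wash-off, and it does not establish that oligomers are absent or the groups alike. Repeat with fixed membranes first.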